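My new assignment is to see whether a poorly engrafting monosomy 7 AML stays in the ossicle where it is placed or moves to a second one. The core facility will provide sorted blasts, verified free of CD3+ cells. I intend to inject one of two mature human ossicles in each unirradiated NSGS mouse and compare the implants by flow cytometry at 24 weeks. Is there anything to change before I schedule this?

Local injection in this strain makes me think about T cells. When unsorted, weakly engrafting AML goes into an ossicle or bone, a short OKT3 incubation can fail to restrain them, and graft-versus-host disease can follow. That would be my reason to switch to a vein if the antibody were my only protection.

But these blasts will arrive sorted and confirmed CD3-free. Whatever lets T cells escape OKT3, my experiment doesn't depend on that antibody working. I have no reason to add it or to change route. Intravenous cells would also seed both implants, which would defeat the question I have been given.

Local delivery performs differently from lab to lab, so I'll confirm how it does here from my normal readouts, with CD3 in the blood panel and myeloid markers on each ossicle. I'll call an implant engrafted at 1% or more human CD45+ cells bearing CD33, CD34 or CD14, and keep the two implants in separate tubes.

Nothing needs changing. I'll book the procedure room and inject the ossicles directly.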